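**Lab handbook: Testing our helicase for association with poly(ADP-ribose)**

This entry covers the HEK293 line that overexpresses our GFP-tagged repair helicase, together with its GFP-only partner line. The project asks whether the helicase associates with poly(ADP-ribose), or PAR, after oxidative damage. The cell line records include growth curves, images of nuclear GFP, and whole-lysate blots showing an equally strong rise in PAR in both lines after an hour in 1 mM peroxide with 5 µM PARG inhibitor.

Use ordinary co-immunoprecipitation. That assay misleads when the overexpressed protein suppresses PAR production, as excess CHD6 does, leaving little to recover even with PARG inhibited. Such proteins call for capture on immobilized biotin-PAR. Our helicase line makes as much PAR as its control, so the cells already supply what the assay needs.

1. Plate both lines, along with cells expressing a known binder such as GFP-CHD4. GFP alone reveals background sticking, and the known binder shows whether the procedure worked.
2. Treat for one hour with 5 µM PARG inhibitor, with or without 1 mM peroxide. Peroxide triggers PAR synthesis, while the inhibitor slows its removal.
3. Harvest into cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT. Include protease, PARP and PARG inhibitors so that proteins stay intact and polymer is neither made nor lost in the tube.
4. Sonicate briefly, spin down debris and reserve some supernatant. This input records what was available for capture.
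5. Rotate equal amounts of extract with anti-GFP beads for about two hours at 4°C. Matching the amounts makes the lanes comparable.
6. Wash several times in lysis buffer to remove unbound material, then release the complexes with hot SDS sample buffer.
7. Probe inputs and eluates for PAR and GFP. The GFP signal confirms that each bait was recovered.

Score the helicase as associated if it brings down clearly more PAR than GFP alone. If the bait was recovered and the known binder worked, an empty lane means no detectable association under these conditions. A positive could reflect a bridging partner or PAR attached to the helicase itself, so reserve the words "direct binding" for work with purified protein.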